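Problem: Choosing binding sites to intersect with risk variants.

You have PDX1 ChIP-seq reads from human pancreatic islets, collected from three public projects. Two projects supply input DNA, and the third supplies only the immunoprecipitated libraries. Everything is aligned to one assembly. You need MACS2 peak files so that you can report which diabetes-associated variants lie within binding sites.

Risk: Supplying input wherever it exists can place variants inside spurious sites. MACS2 takes local background from the control, and a thin or patchy one can turn noise into peaks.

Action: Run each sample that has input twice, with and without `-c`. Hold `-q 0.05` and the genome size constant, fix `--nomodel --extsize` at the measured insert size, and filter out blacklisted regions. A severalfold gain with input is a warning.

Next, isolate the gained peaks, since strong shared peaks mask them in overall quality scores. Compare their summit coverage with flanking ChIP coverage, and their PDX1 motif frequency with that of matched random regions. Input that adds convincing sites or mainly removes artifacts passes. If its additions are flat and motif-poor, take the no-control calls, minus obvious input pileups.

Because one project lacks input, start the combined analysis from no-control calls for all three. Confirm that known targets remain, and report every run's count.

Limit: Evidence for this inflation is narrow, so let your paired runs show whether it affects these libraries.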